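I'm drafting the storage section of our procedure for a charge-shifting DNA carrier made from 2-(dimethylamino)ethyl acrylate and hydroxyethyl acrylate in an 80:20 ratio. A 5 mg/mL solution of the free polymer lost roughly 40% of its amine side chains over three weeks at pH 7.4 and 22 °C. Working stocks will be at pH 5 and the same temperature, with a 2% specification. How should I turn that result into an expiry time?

Base the expiry on the initial rate at pH 5. Your three-week figure blends fast early hydrolysis with a slower stage, and a 2% allowance is mostly spent early. Nor can you claim 250-fold protection from having less hydroxide. Expect roughly sevenfold at first and twentyfold afterwards.

Provisionally, divide −ln(0.98) by 0.016 per day, which gives about 30 hours, or less if the material starts partly hydrolysed. Then take several first-day NMR readings of your stock, fit −ln(1 − fraction lost) against time, and substitute that slope's upper confidence bound. Any extension needs the later slope measured separately.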